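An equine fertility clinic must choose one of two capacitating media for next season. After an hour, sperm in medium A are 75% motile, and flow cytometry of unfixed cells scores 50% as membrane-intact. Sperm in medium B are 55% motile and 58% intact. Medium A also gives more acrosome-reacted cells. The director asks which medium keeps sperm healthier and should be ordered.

**1. Do these figures justify ordering B?**

No. Swimming sperm should have intact membranes, yet A gives intact minus motile = −25 points. Under capacitating conditions, motile sperm adhere by their heads and fall outside the gate. The remaining singles are disproportionately dead, which lowers viability and raises total acrosome reaction. B may look better simply because fewer of its sperm swim.

**2. How should the clinic measure again?**

It should label viability before separating the cells, since separation injures live membranes. Give both samples 30 minutes in fixable amine-reactive dye, fix with 2% paraformaldehyde, and wash. Break up aggregates with 1% Triton X-100 for 10 minutes, wash, and resuspend in Accumax. Label with FITC-PSA for 10 minutes and acquire. Low viability-dye signal means intact, and low PSA signal means reacted.

**3. When can the order be placed?**

Choose once integrity in each medium is no more than about four points below motility in a parallel aliquot. A much wider deficit calls for a microscope search for remaining aggregates before any ranking.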